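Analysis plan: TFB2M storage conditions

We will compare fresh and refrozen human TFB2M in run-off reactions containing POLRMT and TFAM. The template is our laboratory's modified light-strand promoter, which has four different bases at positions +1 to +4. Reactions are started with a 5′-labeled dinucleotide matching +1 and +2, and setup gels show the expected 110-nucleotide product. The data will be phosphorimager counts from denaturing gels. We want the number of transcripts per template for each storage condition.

A hasty report would label these yields as underestimates because a dinucleotide was used, and would call for a replacement primer. That concern belongs to the native light-strand promoter, whose transcript opens with three identical bases. There the dinucleotide can slip, or add the +4 nucleotide early to form a dead end, and the remedy is the 5′-phosphorylated +1 to +3 trimer. Our template has no repeated base in its first four positions. The dinucleotide has only one matching register at the start site, so we will keep it and analyze the data as usual.

1. We will assemble reactions with 100 nM template, 1 µM each of POLRMT and TFB2M, and all four unlabeled NTPs. Size markers will confirm the run-off length on each gel.

2. Using fresh TFB2M, we will raise the dinucleotide concentration until yield levels off, making sure that it remains in excess over product.

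3. We will titrate TFAM, because too much is inhibitory. The chosen TFAM and primer concentrations will then apply to both storage conditions.

4. We will collect samples at 5, 10 and 15 minutes and select a time within the linear phase for both conditions. If either curve has already flattened, we will sample earlier.

5. Electrophoresis will end while unused dinucleotide is still on the gel. After subtracting background, we will record counts for the run-off band and for the entire lane.

6. Run-off concentration will be calculated as total dinucleotide concentration × run-off counts ÷ total lane counts. Dividing by 100 nM will give primed transcripts per template. Chains initiated without the primer carry no label and are excluded.

7. We will report each condition's mean and spread across independently handled aliquots, together with the ratio of refrozen to fresh activity. No adjustment for primer misalignment is needed.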